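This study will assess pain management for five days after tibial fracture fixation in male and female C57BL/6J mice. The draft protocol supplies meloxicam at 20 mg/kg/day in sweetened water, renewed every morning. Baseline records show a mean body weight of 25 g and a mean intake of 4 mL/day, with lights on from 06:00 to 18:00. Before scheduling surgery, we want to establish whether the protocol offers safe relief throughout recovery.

**Coverage will be assessed first.** The draft concentration is 20 × 0.025 ÷ 4 = 0.125 mg/mL, but drinking the expected volume would verify only the daily total. Mice take most of their water in darkness, so we will project daytime decline as 0.5^(hours ÷ half-life). With meloxicam's 2.3-hour half-life and no further drinking, about 16% of the dawn level remains at noon and 3% at 18:00. Late-day levels are therefore expected to fall below the estimated therapeutic range of 390–911 ng/mL.

**The draft regimen will be replaced.** Five days at this dose can inflame the stomach and intestine and cause severe illness, particularly in females. A higher dose would add risk, while sweetening, renewal and preloading would leave the gap. With our veterinarian, we will evaluate carprofen in water and arrange separate cover for surgery and early recovery. Meloxicam will be reserved for brief use, since 5 mg/kg subcutaneously covers only about six hours and frequent repetition risks toxicity.

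**Exposure and safety will be analyzed by sex.** We will sample plasma at 06:00 and 18:00 on the first and fifth days. Evening values will determine whether exposure is adequate, because morning values conceal troughs. Histology will cover several stomach and small-intestinal sites, including in apparently healthy mice, because lesions are patchy.

**Pain measures will be checked in treated, unoperated mice.** Medication may itself alter grip, wheel running or temperature and so mimic pain. Normal nesting and grimace scores will not count as proof of safety.

**Efficacy will be confirmed directly.** The meloxicam range is borrowed from dogs and cats, the mouse evidence is narrow, and tissue effects may outlast plasma levels, so daytime pain is plausible but unproven. Carprofen also needs confirming for fractures. We will score operated mice morning and evening, with rescue analgesia available.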